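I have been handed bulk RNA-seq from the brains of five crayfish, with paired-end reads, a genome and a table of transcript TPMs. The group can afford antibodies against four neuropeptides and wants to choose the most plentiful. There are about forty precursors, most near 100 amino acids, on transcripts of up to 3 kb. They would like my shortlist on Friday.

Above all, I should rank on depth over the coding sequence: aligned bases between start and stop codons, counting overlapping mates once, divided by coding length. These transcripts are mostly untranslated, and if one collects most of its reads in a long 3′ UTR, its TPM could sell us an antibody against a barely produced peptide. I'll divide each depth by that sample's total across coding genes, average the five brains, and plot each leader's coverage to confirm that reads span the mature peptide. The shortlist remains a prediction until someone measures peptides.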